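When fly embryos injected with a switched-off gene fail to reach adulthood, it is easy to blame the needle. Yet genes for several Wnt developmental signals kill even without their activator, probably because the switch leaks and very little signal is needed. What is general here is that a small remainder, given leverage, can decide an experiment.

Now visit a biochemistry bench.

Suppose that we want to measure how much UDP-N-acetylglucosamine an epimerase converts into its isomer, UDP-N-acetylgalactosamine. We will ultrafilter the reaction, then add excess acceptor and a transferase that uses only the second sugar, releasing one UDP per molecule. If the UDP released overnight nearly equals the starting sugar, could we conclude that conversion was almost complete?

The measurement assumes that an earlier process has been shut down. If it merely slows, a long wait supplies the leverage. The filter is our leaky switch, and any epimerase getting past would make more of the second sugar as it was used. The reading would run high, and a modest conversion could look total.

So we couldn't. Evidence from one system suggests that ultrafiltration can leave enough epimerase for a selective enzyme to drain every isomer. Give a portion of filtrate fresh starting sugar, without transferase, and check overnight for further conversion. If there is any, remove the epimerase by other means and check again. Identify the transferred sugar too, and treat its amount as a measure of the original mixture only in filtrate shown to be inactive.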